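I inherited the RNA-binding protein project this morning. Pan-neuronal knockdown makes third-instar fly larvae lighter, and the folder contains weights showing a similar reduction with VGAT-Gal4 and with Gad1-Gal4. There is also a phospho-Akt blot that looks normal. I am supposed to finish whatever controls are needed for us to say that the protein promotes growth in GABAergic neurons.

My first question is whether those two drivers act through the same cells. They need not. Their usual versions have different larval patterns, both include GABA-negative cells, and VGAT-Gal4 reaches the insulin-producing cells (IPCs), which Gad1-Gal4 misses. I could be looking at an IPC effect in one cross and a separate effect in the other.

The blot cannot settle this, since IPCs seem able to alter size independently of insulin-like peptides. Nor can the routine controls. An IPC phenotype should disappear with pan-neuronal Gal80 and survive tsh-Gal80, like any other brain phenotype.

I will start by crossing our drivers to a reporter and staining for Ilp2 and GABA, including the age when the weights first separate. Meanwhile, I will run Ilp2-Gal4 knockdown beside the broad drivers, weighing males and females separately. Light larvae would implicate IPCs, though that driver also has weak nerve cord expression.

The deciding cross combines VGAT-Gal4, UAS-RNAi, Ilp2-LexA and LexAop-Gal80, which should block knockdown in IPCs while leaving it active elsewhere. I need knockdown and matched controls both with and without this protection. If weight recovers fully, IPCs are implicated. Partial recovery suggests several sites, and no recovery sends me to other cells.

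Before trusting partial recovery, I must stain for our protein in IPCs. I should allow for incomplete protection in about a fifth of larvae, and the approach is established with Ilp2-Gal4, so it needs validating with VGAT-Gal4.

If Ilp2-Gal4 and Gad1-Gal4 each give part of the deficit, I will combine them. A stronger effect nearing the pan-neuronal one would support additivity.

The precedent is a single gene, and ours may behave differently. For now I will write "required in Gad1-Gal4-expressing cells". The word GABAergic must wait for an intersectional experiment backed by GABA staining.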